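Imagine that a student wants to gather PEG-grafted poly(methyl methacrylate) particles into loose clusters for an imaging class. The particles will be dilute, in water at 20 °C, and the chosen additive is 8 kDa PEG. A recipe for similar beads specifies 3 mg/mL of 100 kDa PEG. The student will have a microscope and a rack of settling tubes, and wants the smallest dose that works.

Why is doubling or tripling the recipe's dose a poor first attempt?

Every tube could remain dispersed. On PEG-grafted polystyrene, free chains of 2–8 kDa appear to take perhaps 40–50 times the mass that 100 kDa chains do. Another core material may shift that factor, so the student needs a broad search.

What should go in the rack?

Using a 300 mg/mL stock, the student should prepare final concentrations of 15, 40, 80 and 150 mg/mL, all at the working particle concentration. A tube without polymer shows whether the particles cluster unaided. Tubes with 1, 3 and 6 mg/mL of 100 kDa PEG serve as positive controls.

How should the outcome guide the next step?

Each tube is scored for up to two weeks by microscopy and sediment, because settling alone can miss the earliest clustering. If 15 mg/mL clusters and the blank does not, no large multiplier is needed. If only long chains work, the first thing to try is up to 300 mg/mL from a stronger stock. Once a dose clusters, the student should test finer steps around the lowest one.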